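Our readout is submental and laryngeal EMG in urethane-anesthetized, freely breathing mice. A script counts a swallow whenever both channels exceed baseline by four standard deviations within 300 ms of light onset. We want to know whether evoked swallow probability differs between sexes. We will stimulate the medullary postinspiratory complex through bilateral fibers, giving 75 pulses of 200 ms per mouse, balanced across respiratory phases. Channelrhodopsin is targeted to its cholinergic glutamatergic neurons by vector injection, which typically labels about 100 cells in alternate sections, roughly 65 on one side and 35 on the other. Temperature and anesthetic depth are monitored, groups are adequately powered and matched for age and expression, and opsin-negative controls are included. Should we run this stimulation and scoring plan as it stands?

The uneven labeling catches the eye first, but you illuminate both sides, swallowing is coordinated bilaterally, and expression is matched between groups, so it should not create a sex difference. Light artifacts, heating and spontaneous swallows are covered by the opsin-negative controls, and you are monitoring temperature and anesthetic depth.

The harder question is whether everything that crosses your threshold is a swallow. The postinspiratory complex helps drive the laryngeal closure that follows inspiration, so stimulating it can be expected to produce laryngeal activity without swallowing. Requiring a submental signal would protect you only if those muscles were exclusive to swallowing, but they also stabilize the hyoid and airway. Even weak coactivation can exceed a quiet baseline by four standard deviations, and your script would score it exactly like a swallow. Opsin-negative mice cannot reveal this error, because both responses depend on the opsin.

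Balancing respiratory phases gives both sexes the same opportunities for each response, but does not separate the responses. If one sex mostly swallowed and the other mostly showed airway activation, their scores could be identical. Conversely, a difference in airway activation could appear as a difference in swallowing. Statistical power fixes neither problem.

The waveforms should help, since a swallow is a brief, stereotyped sequence, usually with submental activity leading, whereas directly driven activity is more likely to track the light pulse. That distinction needs confirming in your preparation.

I would therefore keep the stimulation but change the scoring before the main run. In a few mice of each sex, validate criteria for burst shape and timing against an independent swallow marker, such as pharyngeal and esophageal pressure. Then classify trials, blind to sex, as swallow, non-swallow activation or no response, and compare swallow probability per mouse.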